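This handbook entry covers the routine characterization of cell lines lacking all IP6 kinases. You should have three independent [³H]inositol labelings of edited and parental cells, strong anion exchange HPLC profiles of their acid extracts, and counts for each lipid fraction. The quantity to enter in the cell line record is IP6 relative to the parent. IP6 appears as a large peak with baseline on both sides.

Most people would simply compare whole peaks, and that is correct here. An unidentified co-eluting remnant and a rising IP5 neighbor complicate the minor 5PP-IP4 peak in these knockouts, but this record concerns IP6, which elutes later, clear of both.

1. Sum the entire IP6 peak above baseline, because it is well resolved.
2. Divide by lipid counts to allow for differences in cell amount and labeling.
3. Divide by the same experiment's parental value, because labeling varies between runs.
4. Record the mean ratio and its spread to show reproducibility.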